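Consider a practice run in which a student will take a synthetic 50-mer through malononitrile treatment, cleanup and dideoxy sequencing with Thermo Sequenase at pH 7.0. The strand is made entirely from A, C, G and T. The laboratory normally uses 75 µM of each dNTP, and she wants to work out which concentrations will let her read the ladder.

Each band represents strands ending at one length, so its intensity equals terminator-ended strands plus strands that stopped unaided. When malononitrile has reacted with 5-formylcytosine, the second term grows: the enzyme inserts A or G opposite the adduct and pauses after A. Lowering dATP and raising dGTP shrinks that contribution.

This template contains no 5-formylcytosine, so the adduct cannot form and its contribution is already zero. It follows that favouring G has nothing to correct. She should keep 75 µM of each dNTP and read the four lanes normally.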